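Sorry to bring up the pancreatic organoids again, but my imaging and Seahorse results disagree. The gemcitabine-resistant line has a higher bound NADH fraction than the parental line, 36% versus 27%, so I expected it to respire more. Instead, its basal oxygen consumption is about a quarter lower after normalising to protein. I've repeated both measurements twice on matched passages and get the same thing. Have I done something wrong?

Probably not. Bound fraction describes how NADH is partitioned, not respiratory flux, and it includes NADPH. My best bet is that your resistant line has more bound NADPH to support antioxidant defence. A smaller free NADH pool would also raise the fraction. Luminescent NADPH and NADH assays on matched lysates should distinguish these.

Next, check that conditions match, since Seahorse medium usually lacks bicarbonate and growth factors. Image similarly sized organoids after an hour in that medium. Residual Matrigel can also distort protein normalisation, so try DNA instead.

For a quick test, image both lines before and after rotenone plus antimycin A, 1 µM each. A persisting gap points away from respiration. If it closes, compare spare capacity and acidification in your Seahorse runs, and report the readouts as complementary.

If it's still unexplained and you excite at 780 nm or above, retry at 740 to reduce keratin fluorescence, which can mimic bound NADH, though that's a long shot in pancreatic cells.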